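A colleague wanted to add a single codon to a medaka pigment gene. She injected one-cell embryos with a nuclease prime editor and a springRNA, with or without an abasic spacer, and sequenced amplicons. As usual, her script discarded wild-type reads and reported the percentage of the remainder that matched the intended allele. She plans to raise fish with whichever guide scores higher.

Her score measures precision, which can rise without one extra correct allele. In zebrafish embryos, the spacer removes scaffold-containing products without detectably making them exact, so the denominator simply shrinks. She should restore the wild-type reads and rank guides by exact reads divided by all reads. Above all, she should try a pegRNA with a homology arm of about 13 nt, which in zebrafish gives several times the springRNA yield. Medaka may differ, so she should check about ten individual embryos per guide before raising any.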